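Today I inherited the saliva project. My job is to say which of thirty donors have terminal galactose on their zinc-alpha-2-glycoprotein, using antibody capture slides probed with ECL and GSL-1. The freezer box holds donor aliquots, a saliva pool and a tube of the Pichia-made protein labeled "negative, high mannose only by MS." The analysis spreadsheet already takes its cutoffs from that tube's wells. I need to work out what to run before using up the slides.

I should build my negative controls from the saliva protein itself and treat the Pichia tube as untested. Its label describes glycans, but I need to know binding. Yeast protein showing only high-mannose glycans can bind ECL, GSL-1 and EEL, and with my two lectins it can outshine a galactosylated form. The spreadsheet could then erase real positives.

I will digest the pool with β1-4-galactosidase for ECL, and with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, keeping mock digests alongside. I need independent confirmation of removal, an antibody check of capture, and dilutions where signal still rises with input. Each cutoff will be the mean of replicate digested wells plus three standard deviations, once I have investigated any that sit well above buffer. A donor counts only if the signal clears that line and falls on digestion.

I will also probe with microvirin, since high-mannose glycans would make donor signals ambiguous. The evidence is thin, the mechanism is unproven and other labs' results are mixed, so I will test that tube against buffer-only spots myself.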